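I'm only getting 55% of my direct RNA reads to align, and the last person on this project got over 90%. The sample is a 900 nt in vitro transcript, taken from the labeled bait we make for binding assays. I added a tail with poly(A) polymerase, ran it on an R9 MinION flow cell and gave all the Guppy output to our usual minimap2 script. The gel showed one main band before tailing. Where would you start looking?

I'd start with the label. If the bait was transcribed with biotin-UTP or a similar analog, those bulky groups distort the current, and Guppy can produce reads too inaccurate to align. The RNA would still look fine on a gel. Check whether your predecessor sequenced unlabeled RNA. A single end label is unlikely to cause this.

Two bookkeeping differences could also explain the gap. All the Guppy output includes failed reads, whereas the 90% may have counted only passes. And if you added the kit's RNA calibration strand, those reads are yeast ENO2 and won't match your bait. You can check both today by aligning only the pass reads to your transcript plus ENO2, using minimap2 -ax map-ont -k14 and counting primary alignments.

Then plot length against quality for mapped and unmapped reads, including the failures. Roughly full-length reads of poor quality point to the label, especially if even the aligned reads fall well below the usual 90% or so identity. Very short reads suggest degradation or tailed abortive products, so run a denaturing gel after tailing and size-purify if needed. If good reads remain unmapped, BLAST a few dozen to look for vector sequence or contaminating RNA.

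For the next run, transcribe the same template with ordinary NTPs, then DNase-treat, clean up, tail and clean up again. Use about 300 to 500 ng for the library. An hour of sequencing should be plenty, and a return to 90% with the same analysis would implicate the label.

If you need to sequence the labeled bait itself, lower the proportion of labeled nucleotide or try -k10 -w5 to rescue noisy reads, bearing in mind that those that align will favor lightly labeled molecules. If you only need to confirm its sequence, RT-PCR and Sanger sequencing are easier.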